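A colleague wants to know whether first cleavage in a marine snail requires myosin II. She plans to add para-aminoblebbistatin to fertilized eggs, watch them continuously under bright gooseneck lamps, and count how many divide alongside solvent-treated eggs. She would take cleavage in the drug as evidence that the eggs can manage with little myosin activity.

Most people would start with that drug-versus-solvent comparison, but it cannot reveal an effect of viewing on the block. Purple sea urchin embryos arrested with this compound begin constricting under 5–7 minutes of intense white fiber-optic light and can divide without washout. The cause is unsettled, and snails need their own check.

She should split treated eggs between her lamps and darkness at matching temperatures, then score pronounced furrows and divisions simultaneously once solvent controls cleave. If both groups escape, she should check dose, dissolution and timing. Her conclusions about myosin should rest on the unexposed eggs.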